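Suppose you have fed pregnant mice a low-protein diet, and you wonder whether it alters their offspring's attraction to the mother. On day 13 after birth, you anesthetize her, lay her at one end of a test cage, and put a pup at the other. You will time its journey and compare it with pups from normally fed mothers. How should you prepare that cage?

Mix 30 cc of soiled bedding from the pup's own home cage with 100 cc of clean corncob, spread it evenly, and renew it for every pup. On clean bedding alone, most pups this age may freeze, probably because the surroundings are unfamiliar. The mother's scent is not enough. Both diet groups would then run out the clock, and you would learn little about attraction. Treat the ratio as a starting point that has had limited testing, and confirm beforehand that most untreated pups set off and reach her.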